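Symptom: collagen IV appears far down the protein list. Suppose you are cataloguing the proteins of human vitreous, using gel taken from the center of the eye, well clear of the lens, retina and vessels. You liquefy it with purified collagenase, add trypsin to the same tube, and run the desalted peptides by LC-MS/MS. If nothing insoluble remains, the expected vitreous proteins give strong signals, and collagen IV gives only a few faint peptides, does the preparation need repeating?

No. A minor collagen IV hit is natural for this sample.

A faint signal deserves investigation when the starting material is isolated retinal vascular basement membrane. There, collagen IV stays among the leading proteins after collagenase and trypsin, provided the whole digest is analyzed. Blaming the enzyme for a weak result in that material could hide a discarded supernatant or undissolved residue.

Your gel comes from the center of the vitreous, away from the basement membranes of the lens, retina and vessels. It holds little basement membrane, so there was little collagen IV to find. The clear digest and strong vitreous proteins also give no reason to suspect the preparation.

Finish the analysis in the usual way. Search with trypsin specificity, apply your normal identification threshold, and rank proteins by peak area. List collagen IV if its peptides pass that threshold, without converting its signal into an absolute amount. Accept it as a minor hit and keep the run.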